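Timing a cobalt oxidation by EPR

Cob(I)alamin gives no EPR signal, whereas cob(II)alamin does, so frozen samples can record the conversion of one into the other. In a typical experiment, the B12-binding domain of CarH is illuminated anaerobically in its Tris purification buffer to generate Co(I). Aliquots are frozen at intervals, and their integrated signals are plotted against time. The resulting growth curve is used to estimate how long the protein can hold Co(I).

That curve describes the protein in Tris, where CarH-bound Co(I) becomes Co(II) faster than in phosphate. Even perfect replicates would conceal this. Exchange the protein thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a reasonable starting recipe. Freeze parallel phosphate and Tris series, matching pH, ionic strength, temperature, degassing and illumination. For exponential growth, fit S(t) = S∞ − ΔS·exp(−kt) and report ln(2)/k with the conditions. The gain must be measured in each system, and even the phosphate half-life is a lower bound on what the protein can sustain.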